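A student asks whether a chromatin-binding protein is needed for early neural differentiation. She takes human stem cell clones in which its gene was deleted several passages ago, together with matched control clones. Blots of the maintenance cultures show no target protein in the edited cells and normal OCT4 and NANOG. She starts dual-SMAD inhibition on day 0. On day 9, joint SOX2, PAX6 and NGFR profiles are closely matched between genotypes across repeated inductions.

**1. Which detail would a specialist notice first?**

The gene was deleted passages ago, so the protein was absent well before induction.

**2. When would timing make such a negative doubtful?**

It would be doubtful if a degrader had been added with the induction medium. Lingering protein or chromatin effects could then support the early decision, and depletion should be started beforehand. These clones have no such delay.

**3. How should she proceed?**

She should compare population frequencies between genotypes as usual and report that the cells acquire these neural markers without the protein under this protocol.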